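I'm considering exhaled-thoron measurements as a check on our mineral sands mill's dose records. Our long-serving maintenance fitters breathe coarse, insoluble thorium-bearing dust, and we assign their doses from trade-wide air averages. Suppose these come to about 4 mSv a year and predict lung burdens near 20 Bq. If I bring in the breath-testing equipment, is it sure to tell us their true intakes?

No, but do the check. Air records alone may understate dose, since bioassay in such workers can imply severalfold higher intakes. The gap depends on assumed particle size and breathing mode, and which intake is right remains unresolved.

Thoron testing can miss burdens below about 10 Bq, but yours should be detectable. Divide each background-corrected burden by the ICRP prediction for 1 Bq/day over that fitter's exposure period, varying those assumptions. Compare the resulting daily intake with arithmetic air means and repeated personal samples. If bioassay is consistently higher, tighten dust controls and investigate samplers and particle size.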